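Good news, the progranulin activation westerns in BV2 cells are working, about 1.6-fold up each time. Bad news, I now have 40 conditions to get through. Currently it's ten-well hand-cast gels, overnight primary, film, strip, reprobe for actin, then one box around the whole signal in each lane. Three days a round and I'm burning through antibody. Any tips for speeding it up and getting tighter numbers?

For 40 conditions, I'd switch to a mouse progranulin ELISA. Grow the cells in multiwell plates, find the right dilution in a small pilot, and normalize lysates to total protein. Duplicates plus standards just fill one plate, so budget a plate per biological replicate. Save the medium too, since progranulin is secreted, and confirm only the best hits by western.

If you stay with blots, stop stripping. Image a total protein stain before blocking and normalize to that, or cut the membrane at about 50 kDa and probe for actin in parallel. Two 26-well precast gels, if you have a tank that fits, or four 15-well gels will hold everything. Put a control and the same pooled reference lysate on each. Incubate trimmed membranes in 2 to 3 ml of primary in sealed bags, and reuse it a few times, stored cold with 0.02% azide. If two hours at room temperature gives enough signal, you can finish in a day.

For tighter numbers, borrow a digital imager, because film's narrow range easily distorts a 1.6-fold change, and run one dilution series to find a linear load. Replace the whole-lane box with identical boxes around the broad full-length band at roughly 75 to 90 kDa, subtracting local background, so fragments and nonspecific signal stay out of your measurement. If you see several distinct bands, measure each separately, since one that stays flat can dilute a rise in another. That may not apply to progranulin, so check your existing films and confirm on fresh samples before choosing your readout.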